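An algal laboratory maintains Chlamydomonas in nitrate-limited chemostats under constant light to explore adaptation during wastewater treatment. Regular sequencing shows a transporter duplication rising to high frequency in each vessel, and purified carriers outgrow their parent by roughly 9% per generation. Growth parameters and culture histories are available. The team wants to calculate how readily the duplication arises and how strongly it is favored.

A sweep reveals selection through its steepness and mutation supply through its position in time. To see why, let rare carriers arise at rate μ with advantage s. Their frequency follows dp/dt ≈ μ + sp, which soon gives p ≈ (μ/s)exp(st). Shifting this curve earlier by τ generations is thus equivalent to multiplying μ by exp(sτ). A model with faulty timing can match both the data and competition assays.

Wright–Fisher has this problem in chemostats. Near s = 0.1, expect about three- to fivefold inflation of μ and misleading credible regions, even with effective population size matched. The remedy is to derive timing from the culture.

1. Nitrate at concentration S supports growth gᵢ = rᵢS/(S + k), given maximum rate rᵢ and half-saturation constant k. Dilution at rate D makes density change as dxᵢ/dt = xᵢ(gᵢ − D). Write this for parents, carriers and other beneficial mutants.

2. Conservation of nutrient requires dS/dt = D(S₀ − S) − Σxᵢgᵢ/Y, for feed concentration S₀ and yield Y. Multiplying the steady-state growth difference by the generation time, ln(2)/D, gives s = ln(2) × (r_carrier/r_parent − 1).

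3. Individual events are random, so sample divisions, washouts and mutations from Poisson distributions over brief intervals. Begin with the inoculum and number generations as the laboratory did.

4. To work backward from curves to parameters, train a spline-flow posterior estimator on 10,000–100,000 simulations under broad log-uniform priors. Confirm that independent training sets agree.

5. Analyze vessels individually, testing different rates and effects for competing mutations. Retain just the first sweep if later rises and falls distort its fit.

6. Fit both models to simulated chemostats with known, nearby parameters. Note how often intervals contain the truth, and calculate B = estimated μ/true μ for Wright–Fisher.

7. Present the chemostat result, or the Wright–Fisher rate divided by B.

The three- to fivefold range has limited support and may differ for algae, which makes step 6 important. Either reported rate remains conditional on the growth model, because competitions verify only s.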